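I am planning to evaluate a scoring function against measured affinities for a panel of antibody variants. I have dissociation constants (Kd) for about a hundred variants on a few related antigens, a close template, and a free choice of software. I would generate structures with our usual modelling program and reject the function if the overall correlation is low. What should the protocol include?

Above all, include a second modelling program. In the case of antibody VRC01 and two related antigens, moving from Modeller to Rosetta about doubles how strongly FoldX scores correlate with affinity. Neither the winner nor the margin is established for other complexes, but a comparable effect in your panel could make a useful function fail your test.

Withhold a quarter of the variants, leaving the full affinity range represented. For the rest, generate ten models per complex with each program, holding template, minimization and score preparation constant. For FoldX, that preparation includes RepairPDB. Correlate each variant's average score with ΔG = RT ln Kd. Plot correlation against the number of models averaged, and continue to twenty if it keeps improving.

Analyse the antigens individually before combining them, because offsets between their scores can flip the overall correlation's sign.

Finally, bootstrap over variants for a confidence interval on the difference between programs. Add variants if it leaves the answer open. If the programs are clearly close, use the cheaper one, and reject the function if both perform poorly. If they clearly differ, select program and function jointly and verify them on the withheld quarter.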